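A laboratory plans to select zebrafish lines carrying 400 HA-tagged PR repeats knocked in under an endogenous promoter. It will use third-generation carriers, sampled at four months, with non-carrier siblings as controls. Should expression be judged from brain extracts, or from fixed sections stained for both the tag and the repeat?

Mosaicism troubles founder fish, but these animals will have inherited the allele. More relevant is that one option offers two readouts with a single point of failure, and such readouts mislead in unison. In yeast, bursting, drug sensitivity and stress signalling can all suggest a weak wall when retained glycerol lies behind all three. Here, scarce or hidden epitope would silence both stains, and useful lines would be culled.

In knock-in mice, long polyPR can evade both antibodies, unlike identically tagged polyGR or short, overexpressed polyPR. Fish may or may not do the same, so extracts are the safer basis. Run quantitative RT-PCR between an upstream exon junction and the tag shared by the lines. Denature brain in RIPA buffer with 2% SDS and compare carriers with siblings by polyPR sandwich immunoassay. Rely on sections only if lysate-positive fish prove to stain.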